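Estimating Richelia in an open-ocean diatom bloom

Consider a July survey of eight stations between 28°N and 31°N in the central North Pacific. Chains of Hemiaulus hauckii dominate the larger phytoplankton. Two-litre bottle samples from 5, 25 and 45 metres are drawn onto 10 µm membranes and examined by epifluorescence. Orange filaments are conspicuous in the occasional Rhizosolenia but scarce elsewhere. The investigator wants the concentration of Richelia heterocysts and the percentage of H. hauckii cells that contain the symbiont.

A hasty report would describe H. hauckii as largely uninhabited, when virtually every cell may contain Richelia. In such blooms the symbiont can show only red fluorescence, resembling the host's chloroplasts, and it is lost in optical interference from the filter. The orange filaments in Rhizosolenia offer no reassurance, because they remain visible regardless.

The remedy is to determine host numbers and host contents separately. Use the membranes to count each diatom species, dividing by the two litres filtered. Orange symbionts in Rhizosolenia and H. membranaceus may be counted at the same time.

For the contents of H. hauckii, make a gentle net haul at every station and work aboard on living cells, since preserved ones may not serve. Place them in seawater on a glass slide, select cells across many chains, and note their number. Now press on the coverslip until the cells break slightly, and tease out the contents. Glass alone is insufficient, as symbionts show in only some unbroken cells.

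View the preparation by epifluorescence with red emission admitted. A trichome with a terminal heterocyst marks a positive host, whatever its colour. Note that colour and the number of heterocysts. A negative requires dispersed contents, and cells that cannot be read are tallied outside the scored total. Then calculate as follows.

Prevalence = positive hosts ÷ scored hosts.

Heterocysts per litre = hosts per litre × prevalence × mean heterocysts per positive host.

Roughly two heterocysts per host is reasonable, but the ratios must be measured locally. Derive their uncertainty from differences among chains and hauls, and state that using them at all three depths assumes vertical uniformity.

At the opening station and each change of water mass, examine filtered, intact and crushed preparations together. Where symbionts are orange and the preparations agree, filters are adequate. This guidance rests on observations from a single region, and the cause of the red fluorescence is unresolved. Fixation rates must be measured independently.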